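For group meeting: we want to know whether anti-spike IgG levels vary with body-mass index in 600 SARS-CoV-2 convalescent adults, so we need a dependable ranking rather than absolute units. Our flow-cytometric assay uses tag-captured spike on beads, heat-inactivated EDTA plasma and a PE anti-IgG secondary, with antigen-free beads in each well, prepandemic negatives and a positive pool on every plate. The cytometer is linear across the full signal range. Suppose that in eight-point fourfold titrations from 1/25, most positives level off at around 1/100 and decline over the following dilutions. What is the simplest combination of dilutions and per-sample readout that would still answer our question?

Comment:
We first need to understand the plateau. Is it one ceiling for the whole assay, or does each donor have their own? The description allows either, and logic takes us no further. Limited experimental data on this bead format suggest that donors' plateaus can lie orders of magnitude apart, with the cause unexplained. Their height carries information about antibody level, so a near-plateau reading or an unscaled area under the curve tends to rank well, while separately fitted EC50s risk losing much of that ordering.

We will therefore use a single 1/100 dilution and take the log of the spike-bead signal divided by the antigen-free signal. Before starting, we will compare the raw plateau heights in our titrations. A wide spread supports one well each, and only bunching of strong donors at the same top would send us to higher dilutions.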